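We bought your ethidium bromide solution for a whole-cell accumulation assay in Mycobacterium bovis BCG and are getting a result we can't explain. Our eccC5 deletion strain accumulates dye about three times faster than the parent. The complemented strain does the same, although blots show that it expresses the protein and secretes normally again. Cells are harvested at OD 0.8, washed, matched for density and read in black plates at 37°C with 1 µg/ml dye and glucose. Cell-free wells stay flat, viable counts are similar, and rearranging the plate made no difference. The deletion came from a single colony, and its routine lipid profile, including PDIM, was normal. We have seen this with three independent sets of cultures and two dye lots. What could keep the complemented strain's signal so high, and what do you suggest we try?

Our best bet is that the deletion and complemented strains share a leaky outer membrane that restoring eccC5 doesn't reverse. ESX-5 is normally essential, but leakiness makes it dispensable, so isolating a deletion selects for unrelated envelope defects. Normal PDIM excludes only the best-known example. Your controls make a dye or plate problem unlikely.

Test the barrier in the exact parent, deletion and complemented strains together. Dilute OD600 1.0 cultures tenfold into 0.5% agar at 37°C, overlay 10 ml per 7H10 plate, and add a disc with 200 µg ampicillin and 25 µg clavulanic acid to inhibit the native beta-lactamase. Once lawns are continuous, compare inhibition areas in triplicate. These are M. marinum settings, so check that the dose separates your parent from a PDIM-deficient or porin-expressing control. Larger zones in both derivatives support a background defect. Then look for the cause.

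- Check whether the deletion was made in a strain carrying mspA. This M. smegmatis porin is sometimes introduced to allow ESX-5 deletion. It increases ethidium uptake, would remain after complementation, and wouldn't show in a lipid profile. Check the construction records and run PCR on all three strains. If only the two derivatives have it, the right control is the parent carrying the same porin plasmid.
- Otherwise, the single colony probably carried a second mutation, though how often this happens in BCG is unknown. Sequence all three genomes, inspect unmapped reads for foreign genes, and test an independent deletion clone if available, bearing in mind that it faced the same selection.
- Less likely, complementation is sufficient for the substrate you blot but not for everything ESX-5 exports, or the deletion affects neighbouring genes. Check downstream transcripts and try native-level expression, including those genes if needed.

For your next run, grow all strains without selective antibiotics for the final passage and with identical detergent, since both can affect permeability. Read each with and without verapamil at about 50 µg/ml, and include heat-killed cells to compare maximum signals. A gap that persists with verapamil favours faster entry, while one that closes suggests reduced efflux. To confirm the latter, preload cells with dye and verapamil, wash, add glucose and compare the decay in fluorescence.

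A lower dye concentration, around 0.25 to 0.5 µg/ml, may help resolve any difference between the deletion and complemented strains. Attribute to eccC5 only what complementation reverses, which excludes this threefold increase, and remember that a leaky background can mask uptake defects.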